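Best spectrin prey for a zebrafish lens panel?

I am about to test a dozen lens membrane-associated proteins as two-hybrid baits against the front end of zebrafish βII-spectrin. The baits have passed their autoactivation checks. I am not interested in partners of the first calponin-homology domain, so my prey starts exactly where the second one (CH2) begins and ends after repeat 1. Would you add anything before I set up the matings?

Add a prey that starts just after CH2's first helix and has the same end. That helix can suppress β-spectrin binding even with CH1 gone, so your tidy boundary could make real partners look negative. Align your protein with mouse βII-spectrin and begin at the equivalent of residue 185. Test every bait against both preys across 0–200 mM 3-aminotriazole, including low steps. Keeping the original covers partners needing intact CH2 and tests whether this mammalian behaviour holds in fish. Check new hits for stickiness against an equivalently truncated paralogue.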